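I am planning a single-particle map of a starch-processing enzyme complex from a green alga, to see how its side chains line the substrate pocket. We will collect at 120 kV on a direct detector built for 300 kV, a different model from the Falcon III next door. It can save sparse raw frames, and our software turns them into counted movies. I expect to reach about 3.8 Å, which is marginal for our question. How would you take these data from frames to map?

Start with how the software places each electron. Counting usually assigns it to the intensity-weighted centroid of the pixels it lights up. On a Falcon III at 120 kV, this loses fine detail, mainly in the quarter or so of events that cover five or more pixels. The probable cause is weak charge from backscattered electrons dragging the centroid away from the entry point. Sharing each large event's count evenly among its pixels helps on that camera with apo-ferritin and virus particles, which is good reason to check yours.

1. Save the sparse raw frames. A position-only format such as EER throws away the event shapes.
2. Gain-correct and threshold the frames, then group connected pixels into events.
3. Count one dataset with centroids and refine it to obtain particles and alignments.
4. Holding those fixed, build half-maps for each event size, using equal numbers of events. Do this once with centroids and once with even spreading, in which an event of N pixels adds 1/N to each.
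5. Compare the Fourier shell correlation curves, and set the cutoff at the size where the centroid curves fall sharply.
6. Recount, spreading events at or above the cutoff and keeping sub-pixel centroids below it. Confirm that the full map improves with the same alignments.
7. Take the recounted movies through motion correction, defocus fitting, particle selection and refinement afresh.

Do not be put off by a small change at step 6, since even on a Falcon III fixed alignments yield only about 0.1 Å or less. Full reprocessing there can raise the gain to around half an ångström for a mid-sized complex at 120 kV, although any of the repeated stages could be responsible. Once step 6 confirms an improvement, carry out step 7 and model the pocket in that map.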